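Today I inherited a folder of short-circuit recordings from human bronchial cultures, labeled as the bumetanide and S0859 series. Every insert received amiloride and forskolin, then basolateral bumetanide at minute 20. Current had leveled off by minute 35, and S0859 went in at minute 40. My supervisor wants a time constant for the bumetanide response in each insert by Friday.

Is anything pushing current upward during this decline? That worry applies just after S0859 addition, when a brief rise, probably through calcium-activated chloride channels, overlaps the fall and has to be excluded, suppressed or subtracted. Here the bumetanide response was over before the cells met S0859, so that rise cannot affect it.

I will fit I(t) = I∞ + A·exp(−t/τ) as usual, from the end of bumetanide mixing until just before minute 40, with plateau, amplitude and τ free. Then I will inspect the residuals and send the apparent time constants.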